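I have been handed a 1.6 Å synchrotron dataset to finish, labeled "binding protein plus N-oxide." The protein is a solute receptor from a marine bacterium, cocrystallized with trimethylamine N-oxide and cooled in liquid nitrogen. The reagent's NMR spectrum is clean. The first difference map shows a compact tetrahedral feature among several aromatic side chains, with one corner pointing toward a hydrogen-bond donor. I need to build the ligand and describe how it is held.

This density comes from whatever occupied the pocket while the X-rays were on, so I should consider whether that could be an isomer of the reagent. With a quinoline N-oxide it could be. Limited evidence suggests that its oxygen can shift onto a neighboring ring carbon during collection, in line with the photochemistry of aromatic N-oxides.

My ligand is trimethylamine N-oxide, an aliphatic amine oxide. It has no aromatic ring, so that rearrangement is unavailable, and the tetrahedral feature is the shape I expect for the intact molecule. I can use the known connectivity.

I will take the standard dictionary entry, place the nitrogen at the center of the feature and point the oxygen toward the donor. After refinement I will look over the difference map, geometry and B-factors as I would for any ligand. There is no alternative isomer to build. Then I will describe the hydrogen bond and the packing of the methyl groups against the aromatic side chains, and deposit the compound as supplied.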